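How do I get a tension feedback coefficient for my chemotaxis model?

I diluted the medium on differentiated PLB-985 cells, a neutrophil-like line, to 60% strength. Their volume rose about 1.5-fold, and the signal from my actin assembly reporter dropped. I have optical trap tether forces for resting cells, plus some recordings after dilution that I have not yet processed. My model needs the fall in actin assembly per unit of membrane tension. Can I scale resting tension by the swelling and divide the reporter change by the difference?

Best answer: Your denominator may be close to zero. Neutrophil-like cells carry surface folds that appear to open at almost constant tension, so they can swell considerably without a lasting rise in tether force. Scaling tension by volume could give you a coefficient for a change that never happened. Work through it this way.

1. Estimate the area required. For roughly round cells, A/A₀ = (V/V₀)^(2/3), so your swelling needs about 30% more apparent area. Neutrophils have roughly 100% to spare. Your starting prediction for the after-to-before force ratio is therefore about 1.0, even if resting tension is low.

2. Process the recordings. You need tethers from the same cells before and after dilution, plus an isotonic sham exchange. Match the timing and adhesion conditions to your volume and reporter measurements.

3. Decide on the smallest force change that would matter to the model, and collect enough pairs for a confidence interval to exclude it if nothing changes. Show that the trap detects the drop caused by Arp2/3 inhibition.

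4. Convert force with T = F²/(8π²κ), where κ is bending rigidity. At constant κ, the tension ratio is the force ratio squared. This apparent tension includes membrane–cortex adhesion.

5. If the tension difference is indistinguishable from zero, do not compute the coefficient. Try progressively stronger dilutions until force leaves its plateau, confirming that the cells stay intact.

6. Assign the reporter drop to tension only where you measured a tension change. Shape, curvature and osmotic side effects could also alter actin assembly, so compare with another deformation, such as confinement.

Labs disagree about how much swelling raises tension, and unfolding is an inferred explanation. A small or brief rise could also escape detection. Let your own paired recordings decide what goes into the model.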